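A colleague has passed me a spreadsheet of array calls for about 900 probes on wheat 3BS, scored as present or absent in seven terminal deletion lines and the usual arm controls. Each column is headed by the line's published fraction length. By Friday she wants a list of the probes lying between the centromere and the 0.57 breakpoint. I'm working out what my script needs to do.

Ordinarily I'd filter for presence in the 0.57 column, but that would admit probes on any unseen distal fragment, like the one in 4AL-13. I'll first reorder the columns to minimize cases where a larger deletion retains a probe that a smaller one lacks. Those patterns should define breakpoint order and line content, whatever the headers say. Then I'll require presence in the boundary line and every line broken farther out. Scattered exceptions go back for retesting. A block sharing one exception gets its own bin, positioned from the other lines.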